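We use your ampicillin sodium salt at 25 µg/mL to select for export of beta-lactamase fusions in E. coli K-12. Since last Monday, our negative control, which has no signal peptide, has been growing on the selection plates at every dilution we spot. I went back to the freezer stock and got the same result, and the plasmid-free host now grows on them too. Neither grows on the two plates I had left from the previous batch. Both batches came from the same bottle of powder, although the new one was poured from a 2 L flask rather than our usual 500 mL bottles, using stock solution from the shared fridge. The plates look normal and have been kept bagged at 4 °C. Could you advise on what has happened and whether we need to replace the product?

Your new plates almost certainly contain too little active ampicillin, and you are unlikely to need new powder. The plasmid-free host grows on them, while older plates made from the same bottle still select, which points to the preparation of this batch.

There are three likely causes:

- The agar was too hot. A 2 L flask cools much more slowly than a 500 mL bottle, and heat degrades ampicillin. Equilibrate it in a 50 to 55 °C water bath, allowing about an hour, then add the antibiotic and pour promptly.
- The shared stock had degraded. This becomes the leading suspect if it was weeks old or undated. Prepare a fresh 25 mg/mL solution in water, filter sterilize it and freeze single-use aliquots, preferably at −80 °C.
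- The dose or mixing was wrong. Adding your usual volume to 2 L would give only about 6 µg/mL. Check the stock concentration, use 1 mL of 25 mg/mL stock per litre and swirl thoroughly.

To tell these apart overnight, pour two small batches of properly cooled agar at 25 µg/mL, one with the shared stock and one with freshly dissolved powder. Spot dilutions of the host, your negative control and a known exported fusion on both, and on a plate without antibiotic.

If only the fresh solution selects, the shared stock was at fault. If both select, the problem was heat, dosing or mixing in the large flask. If neither does, compare against another bottle or lot and send us your lot number and results so that we can look into a replacement.

Please discard the new batch and repeat any selections made on it, including retesting colonies you have already picked. Because 25 µg/mL leaves little margin for decay, use plates within about two weeks and check each batch with your controls first. Letting the powder reach room temperature before opening will also protect it from condensation.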